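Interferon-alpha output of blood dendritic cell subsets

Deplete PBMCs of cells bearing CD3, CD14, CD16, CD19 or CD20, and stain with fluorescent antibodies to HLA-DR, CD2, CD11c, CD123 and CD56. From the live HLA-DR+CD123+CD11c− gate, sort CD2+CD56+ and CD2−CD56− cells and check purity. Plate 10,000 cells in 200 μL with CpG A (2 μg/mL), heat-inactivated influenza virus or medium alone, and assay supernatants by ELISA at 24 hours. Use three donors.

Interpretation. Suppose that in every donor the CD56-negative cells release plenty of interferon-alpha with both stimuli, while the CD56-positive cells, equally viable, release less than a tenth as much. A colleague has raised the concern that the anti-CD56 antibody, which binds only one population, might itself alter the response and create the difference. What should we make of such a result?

Let's imagine we drew the wrong conclusion despite good purity, viability and medium controls. What could those checks have missed? One candidate is the bound antibody, since both anti-CD56 and anti-CD2 coat only the poor responders. There is a plausible mechanism, because ligating BDCA-2 or ILT7 strongly suppresses interferon in plasmacytoid cells. But those receptors couple to a dedicated regulatory pathway, and neither CD56 nor CD2 is an established brake of that kind. We would need ordinary staining to remove over 90% of output for 24 hours, through both TLR9 and TLR7, in every donor. That is unlikely. Fc receptor effects are also a poor explanation, since both populations carry antibodies to HLA-DR and CD123.

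Working further back, we might have misnamed the cells. Our gate contains classical plasmacytoid cells, but it also admits AXL+ SIGLEC6+ transitional dendritic cells, which can be CD123-high and CD11c-low, express CD2, and make little interferon-alpha. A CD2+CD56+ sort is likely to enrich them, and reanalysis with the same markers would still look pure. That would explain the difference without making it an artefact. Substantial NK contamination is unlikely after CD16 depletion and gating on HLA-DR and CD123.

We should therefore accept the result as a real difference: the CD2+CD56+ population makes far less interferon-alpha in response to these stimuli, and the CD2−CD56− cells are the main producers of the two. The antibody concern doesn't warrant redesigning the experiment. Before calling the poor responders a plasmacytoid subset, we would stain for AXL and SIGLEC6.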